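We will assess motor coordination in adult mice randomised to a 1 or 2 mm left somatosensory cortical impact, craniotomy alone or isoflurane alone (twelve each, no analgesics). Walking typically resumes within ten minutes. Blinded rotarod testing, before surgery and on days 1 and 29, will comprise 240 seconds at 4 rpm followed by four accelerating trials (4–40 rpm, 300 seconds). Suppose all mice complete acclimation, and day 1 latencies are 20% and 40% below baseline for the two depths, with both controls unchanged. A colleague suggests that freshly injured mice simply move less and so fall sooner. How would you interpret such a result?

The obvious reading is that cortical impact impairs rotarod performance on day 1, and that the deeper impact impairs it more. This makes anatomical sense, because mouse somatosensory cortex adjoins and partly overlaps motor cortex and supplies the feedback needed for accurate paw placement. Randomisation, blinding and individual baselines all support the comparison.

The colleague's suggestion would undo that reading if the mice fell because they were too drowsy, sore or unwilling to keep walking. Reduced activity could certainly lower a measure such as distance travelled in an open field, where the animal chooses whether to move. On a rotarod, however, walking is forced, and a mouse that would sit quietly in its cage still steps to avoid falling.

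The design also tests the suggestion fairly directly. Every mouse completes 240 seconds at 4 rpm immediately before the trials, so the injured animals are awake and willing to keep stepping for four minutes. They fail only once the rod speeds up. As a rough illustration, a baseline latency of 200 seconds corresponds to 28 rpm, and reductions of 20% and 40% would mean falls at about 23 and 18 rpm, after less time on the rod than they had just managed at low speed. Lingering anaesthesia and wound pain are poor explanations too, because walking resumes within minutes of surgery and both the isoflurane and craniotomy groups remain at baseline. No analgesics are present to cause sedation.

The injured mice may well move less in their cages, but that is unlikely to account for this pattern. I would interpret it as an acute deficit in motor coordination, as measured by the rotarod, that increases with impact depth. The day 29 test will show how far that deficit persists or recovers.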